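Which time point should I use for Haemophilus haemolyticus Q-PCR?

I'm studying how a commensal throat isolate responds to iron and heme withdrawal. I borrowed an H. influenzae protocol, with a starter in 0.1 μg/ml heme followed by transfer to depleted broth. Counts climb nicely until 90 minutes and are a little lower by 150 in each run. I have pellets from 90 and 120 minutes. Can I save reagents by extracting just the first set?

Best answer: Put the reagents toward testing your starter, because that dip casts doubt on both sets.

In heme-starved H. influenzae, RNA can already be too erratic for Q-PCR when counts peak, even if the later loss is small. Heme reserves probably run short before cells lose the ability to form colonies. Your species also needs heme, so the concern is reasonable, although the evidence is qualitative and you will have to check that it carries over.

1. Grow starters for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme levels, including 0.1 and 2 μg/ml. This is the change that matters most. About 2 suits sensitive H. influenzae, but it is only a first guess for your organism.
2. Wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme. Run replete controls alongside.
3. Plate every 30 minutes to 180, well beyond your last harvest. A repeatable drop counts against the samples before it.
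4. Compare total RNA and target transcript yields among independent cultures at both harvests, including 90 minutes. Colony numbers cannot predict these for you.
5. Check that uptake transcripts rise on depletion and fall when you restore iron and heme. The H. influenzae markers are hitA, tbp1 and hxuC, with ompP2 as a steady control and gyrA as reference, so confirm which are present and suitable in your isolate. Fold change is 2^(−ΔΔCt), taking target minus reference Ct, then depleted minus replete. Look for at least severalfold induction.
6. Keep the lowest starter level that delivers lasting viability, consistent RNA and clear regulation.

If you later compare isolates, give them one starter level they all tolerate, or differences in starvation could pass for differences between isolates.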